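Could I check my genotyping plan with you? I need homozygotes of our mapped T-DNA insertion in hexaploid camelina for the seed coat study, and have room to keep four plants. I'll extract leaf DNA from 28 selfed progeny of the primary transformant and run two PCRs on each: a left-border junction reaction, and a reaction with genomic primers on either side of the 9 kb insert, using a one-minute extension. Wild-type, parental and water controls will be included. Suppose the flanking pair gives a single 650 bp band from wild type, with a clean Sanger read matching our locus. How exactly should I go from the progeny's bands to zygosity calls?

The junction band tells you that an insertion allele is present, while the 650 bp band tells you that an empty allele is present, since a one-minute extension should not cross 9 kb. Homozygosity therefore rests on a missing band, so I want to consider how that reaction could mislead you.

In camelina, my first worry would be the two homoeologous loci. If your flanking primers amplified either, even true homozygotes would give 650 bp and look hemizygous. Does your clean read exclude that? It shows which template wins when the intended site is intact. In a homozygote that site cannot amplify, so a homoeologue that normally loses the competition might give a band of the same size. The risk is therefore still open.

It is tempting to validate harder by sequencing more wild types or the parent, but they all carry an empty allele and could all read perfectly. Raising the annealing temperature might help, yet without a known homozygote you could not be sure it had worked. The informative DNA is that of the progeny themselves.

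Run both reactions as planned. Call plants with only the flanking band noncarriers and those with only a strong junction band homozygous. For each plant with both, sequence its own flanking product and compare it with all three subgenomes at the positions where they differ. A match to your locus supports a hemizygote, while consistent homoeologue bases indicate a probable homozygote. Confirm those with redesigned primers whose 3' ends sit on distinguishing bases, and keep four that lose the band while the parent retains it.

If every carrier instead gives true target sequence, the homozygotes are probably really missing. I would then suspect an abnormal insertion and turn to another line.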